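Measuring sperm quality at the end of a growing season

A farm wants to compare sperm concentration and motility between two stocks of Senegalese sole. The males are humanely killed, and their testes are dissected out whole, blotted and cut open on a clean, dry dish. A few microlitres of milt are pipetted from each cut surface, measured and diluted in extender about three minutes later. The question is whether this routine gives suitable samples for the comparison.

Collecting milt dry and diluting it afterwards is the usual practice, and it costs motility when sole are stripped. Urine leaves the pore with the milt and appears to activate sperm prematurely, so stripped milt should be drawn straight into a syringe already holding extender.

These samples, however, come from excised testes and never meet urine. The farm can keep its routine. Measure the milt, add four volumes of extender and chill it. Then count the sperm and read motility promptly, at the same time after seawater activation for both stocks.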